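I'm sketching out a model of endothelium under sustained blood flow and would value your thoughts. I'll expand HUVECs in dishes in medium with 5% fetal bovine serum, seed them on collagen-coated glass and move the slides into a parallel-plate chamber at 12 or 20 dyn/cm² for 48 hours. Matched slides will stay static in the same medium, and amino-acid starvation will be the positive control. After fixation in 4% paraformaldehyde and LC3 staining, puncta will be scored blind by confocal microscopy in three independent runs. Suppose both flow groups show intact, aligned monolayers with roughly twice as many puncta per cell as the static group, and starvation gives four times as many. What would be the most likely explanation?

We can start with what LC3 counting needs. It was established largely in adherent mammalian cultures, and it relies on thin cells with resolvable spots, a modest baseline and LC3 turnover through working lysosomes. HUVECs on glass fit that description well. The fourfold starvation response shows that we have room to detect an increase, and intact, aligned monolayers argue against widespread injury.

Could we be seeing the shock of moving statically grown cells into flow? An early burst is plausible, but autophagosomes generally turn over within tens of minutes to a few hours. For that burst to double the count at 48 hours, its puncta would have to persist through many normal lifetimes, or the response would have to continue for two days, by which point it is sustained. Alignment also indicates that the cells have substantially adapted. We can give the initial transfer little weight.

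Next, we write count equals formation rate times lifetime. Could flow be slowing clearance? It would have to roughly double the lifetime to explain the whole result. Fixed images cannot exclude that, but nothing here suggests lysosomal impairment. These shear levels are physiological for arterial endothelium, and laminar shear is an established stimulus for endothelial autophagy, so increased formation is the more economical explanation.

Our most likely reading is therefore that sustained laminar shear raises autophagy in HUVECs, giving about twice the static number of autophagosomes. Similar counts at 12 and 20 dyn/cm² suggest that the response is near a plateau over that range. To claim increased flux directly, we would add bafilomycin for roughly the last two hours in matched flow and static cultures, expecting greater LC3 accumulation under flow.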